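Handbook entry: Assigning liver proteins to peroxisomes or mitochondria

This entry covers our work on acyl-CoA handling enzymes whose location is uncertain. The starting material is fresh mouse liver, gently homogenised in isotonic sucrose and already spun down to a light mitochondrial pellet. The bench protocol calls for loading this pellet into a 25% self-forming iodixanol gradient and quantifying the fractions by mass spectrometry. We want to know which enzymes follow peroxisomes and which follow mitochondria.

Use the gradient as written. These organelles can run close together when cultured human cell lysate is separated on 8–18% iodixanol. In that setting, finely stepped differential centrifugation can resolve them better, probably by size, although it struggles with peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion. Here, however, we have pre-pelleted liver going into a denser gradient, a combination that separates our pair well.

1. Resuspend the pellet gently in cold, isotonic, detergent-free sucrose. Broken organelles release enzymes that then stop following their compartment.
2. Bring the sample to 25% iodixanol, run the gradient and collect the fractions in order. Expect peroxisomes to band denser than mitochondria.
3. Blot every fraction for PEX14 and COX IV, and look for distinct peaks. Iodixanol results vary between laboratories, and the contributions of tissue, prefractionation and gradient are unknown, so this check is routine.
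4. Quantify each replicate's fractions in one isobaric multiplex, so that differences between runs do not distort profiles.
5. Divide each protein's signals by their sum. This lets you compare scarce and abundant enzymes by distribution alone.
6. Plot the markers on several principal components, because the first two can hide a separation.
7. Using full profiles, divide the mean Euclidean distance between the two marker sets by the mean distance within each set in turn. Both ratios should be well above one, since values near one mean poor separation.
8. Merge any unresolved classes, classify the proteins and check cross-validated marker F1 scores. These show whether known residents are recovered before you trust the calls for our enzymes.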